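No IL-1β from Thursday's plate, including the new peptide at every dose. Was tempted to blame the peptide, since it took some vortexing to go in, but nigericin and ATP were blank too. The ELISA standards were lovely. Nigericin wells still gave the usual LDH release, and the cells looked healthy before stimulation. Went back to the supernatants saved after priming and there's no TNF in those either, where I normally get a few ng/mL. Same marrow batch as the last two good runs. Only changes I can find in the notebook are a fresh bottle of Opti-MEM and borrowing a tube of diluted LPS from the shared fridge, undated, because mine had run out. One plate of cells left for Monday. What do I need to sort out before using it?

Replace the LPS. The missing TNF says priming failed, leaving no pro-IL-1β to release, and the borrowed tube is the likely culprit because dilute LPS loses activity as it sticks to plastic. Nigericin can kill without priming, so the LDH doesn't contradict this. The peptide simply hasn't been tested yet.

1. Reconstitute fresh LPS at 1 mg/mL or as the supplier directs, vortex thoroughly and aliquot. Make working dilutions on the day.
2. Test it before Monday on any spare macrophages, such as a neighbour's RAW cells. Compare fresh, borrowed and no LPS, using 100 ng/mL for three to four hours, and measure TNF.
3. Include another Opti-MEM bottle if you prime in it. The medium is a distant second suspect, although serum-free priming is weaker without LPS-binding protein.
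4. On Monday, include unprimed, LPS-only, LPS plus nigericin and peptide vehicle wells. Save the priming supernatants again.

If you can't test beforehand, use LPS that worked for someone this week and prime a few wells with Pam3CSK4 at around 500 ng/mL. A response to that alone points to the LPS or TLR4, while failure of both points to the cells or medium, so thaw fresh marrow.

Since the peptide was reluctant to dissolve, spin the stock and check for a pellet too. Aggregates can activate NLRP3 themselves once priming works. If a water stock pellets, try fresh powder in neat DMSO and check again, as this doesn't help every peptide.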